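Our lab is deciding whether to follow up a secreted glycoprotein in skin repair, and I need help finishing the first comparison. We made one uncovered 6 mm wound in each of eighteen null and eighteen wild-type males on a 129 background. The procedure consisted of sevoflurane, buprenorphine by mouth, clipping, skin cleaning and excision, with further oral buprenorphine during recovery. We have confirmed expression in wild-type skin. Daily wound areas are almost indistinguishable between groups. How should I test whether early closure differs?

A standard two-group analysis will answer this. With matching wound curves, I look first for bupivacaine infiltrated into the skin, which can hold back closure for days and conceal a genetic difference even when all animals get it. That finding has not been uniform across laboratories, and users of the drug should verify it against saline in their own hands. Your mice had inhaled anaesthesia and oral analgesia, so that concern does not arise and no additional arms are needed.

First, have someone unaware of genotype confirm the image scales and wound outlines. Apply the same exclusion rules to both groups, and settle on the smallest delay that would make the protein worth pursuing.

Second, turn each measurement into the proportion of that mouse's original wound still open. Call these proportions f0, f1 and so on, with f0 equal to 1.

Third, compute each animal's early area under the curve as 0.5 × f0 + f1 + f2 + f3 + f4 + 0.5 × f5. This captures a temporary lag that time to complete closure could miss.

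Fourth, plot all thirty-six scores and compare the genotypes with Welch's t-test. Report null minus wild type with its 95% confidence limits. Positive values mean that the nulls closed more slowly. Show the remaining days alongside for completeness.

Fifth, base your decision on those limits. If they lie close to zero and rule out the delay you care about, accept that the protein makes little difference to early closure in this model. If they are wide, use the observed variance to work out how many animals a decisive experiment would need.

Finally, state that the conclusion concerns uncovered wounds in 129 males under your analgesic regimen. A broader claim would need another background, but a precise null here is a reasonable basis for giving this follow-up lower priority.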